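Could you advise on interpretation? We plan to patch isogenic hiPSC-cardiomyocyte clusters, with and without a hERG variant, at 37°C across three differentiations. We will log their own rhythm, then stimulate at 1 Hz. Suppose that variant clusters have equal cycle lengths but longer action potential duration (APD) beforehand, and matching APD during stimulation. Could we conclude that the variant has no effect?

Slower beating is the usual suspect, but equal cycle lengths would make that unlikely.

Consider instead that your deciding measurement requires interfering with the cells. Such interference can shrink a real contrast. Bafilomycin, added to measure cellular recycling, lifts a starvation signal even in fed cells, probably through oxidative stress, so starvation seems to do less.

Your stimulus may similarly flatten the comparison, probably by launching beats before the genotypes separate in late-diastolic voltage. You could be dismissing a real phenotype.

A paced null does not overrule a spontaneous difference. Prespecify both APDs as endpoints, correcting for two tests. From at least ten spontaneous beats, without holding current, measure take-off potential and upstroke velocity too. A depolarised take-off and slower upstroke, with the voltage gap vanishing under pacing, would support a diastolic explanation. Stay at 1 Hz or below for the paced comparison, because faster driving selectively loses long-APD clusters.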